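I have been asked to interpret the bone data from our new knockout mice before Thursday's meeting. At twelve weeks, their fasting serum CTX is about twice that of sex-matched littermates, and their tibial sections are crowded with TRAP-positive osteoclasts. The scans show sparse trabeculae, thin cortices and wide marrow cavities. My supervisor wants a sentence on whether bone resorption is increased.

I should report increased resorption, taking the CTX at face value. That marker becomes suspect when osteoclasts are plentiful but bone piles up, probably because a huge population of feeble cells can still release a lot of collagen fragments. Such mice would need their osteoclasts tested in culture, from spleen if the marrow were filled in. Ours have too little bone and wide cavities, so the scans, sections and serum all agree. I will compare CTX between genotypes as usual and give the difference with its confidence interval.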